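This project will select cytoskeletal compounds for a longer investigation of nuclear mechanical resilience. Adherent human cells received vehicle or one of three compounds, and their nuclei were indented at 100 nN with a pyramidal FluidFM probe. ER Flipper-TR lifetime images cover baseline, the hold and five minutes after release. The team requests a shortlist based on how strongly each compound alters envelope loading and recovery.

The shortlist will rest on repeat measurements with sharpened cylinders of similar stiffness. Pyramids spread load more widely and can mask cytoskeletal effects, so an active compound could be wrongly discarded. Their withdrawal also appears to stress the cell again, raising envelope and ER lifetimes in a way that could be misread as impaired recovery.

Vehicle and compounds will be retested using a 1 µm aperture with a 50° bevel, with identical hold times and retraction speeds throughout.

For both datasets, envelope, ER and contact-site decays will undergo two-exponential reconvolution with the short component fixed per image. The long component will provide two endpoints per cell and region:

Loading = indented lifetime − baseline lifetime.

Withdrawal = first lifetime after retraction − last lifetime in contact.

Positive withdrawal values exceeding drift in untouched cells and creep in time-matched, continuously indented cells will be reported as probable additional stress. They will not be fitted as relaxation.

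Compounds will be ranked by their differences from vehicle in cylinder loading and five-minute recovery. Because evidence for these shape effects is limited, a pilot will first establish their size and duration.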